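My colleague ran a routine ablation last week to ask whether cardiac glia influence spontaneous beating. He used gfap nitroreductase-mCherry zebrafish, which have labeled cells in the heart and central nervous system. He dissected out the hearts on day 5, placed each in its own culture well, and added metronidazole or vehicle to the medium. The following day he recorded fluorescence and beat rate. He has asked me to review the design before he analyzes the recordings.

Keep the bath treatment and analyze the recordings as planned. A broad driver causes trouble when intact larvae are soaked in metronidazole, because cardiac and central glia are both exposed and either loss might alter the heartbeat. In that setting, caudal vein injection can favor ablation in the heart. Here, the hearts were removed before they met the drug. The wells contain no brain, retina or spinal cord, so damage to those tissues cannot explain a difference.

He should subtract background from each heart's mCherry signal and report loss as 1 − treated mean / vehicle mean. He should then compare beat rates, counting each heart once and giving a confidence interval for the difference. Temperature and time in culture should match between groups, since both affect beating.

The ordinary toxicity control still applies, so hearts without nitroreductase should receive the same drug exposure. If those are unaffected and the labeled cells are depleted, a rate change supports a local role for glia in the isolated heart.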